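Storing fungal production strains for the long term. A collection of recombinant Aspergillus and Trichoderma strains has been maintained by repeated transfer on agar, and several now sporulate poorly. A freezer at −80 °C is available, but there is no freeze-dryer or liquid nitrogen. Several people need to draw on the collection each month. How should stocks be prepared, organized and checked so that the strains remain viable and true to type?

Store spore suspensions in 20% glycerol at −80 °C as separate master and working banks, and stop serial transfer, which is the likely cause of the decline. Both genera keep for many years this way.

- Start from the oldest viable material. Isolate three to five single-spore colonies, under selection where applicable, and bank one that still produces well.
- Grow for 5 to 10 days on potato dextrose or malt extract agar. Harvest in saline with 0.05% Tween 80, filter through sterile Miracloth and aim for 10^7 to 10^8 spores/mL.
- Freeze about 10 master and 30 working cryovials, cooling at roughly 1 °C per minute.
- Use each working vial once, and make replacements only from a master. Have one curator control the masters and log strain, lot, position and withdrawals.
- Check viability, purity, construct PCR and flask yield after a week, then viability yearly and yield with each new lot. ITS sequencing alone cannot distinguish related recombinants.

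For poor sporulators, try oatmeal or V8 agar, unsealed plates and, for Trichoderma, daily light. If that fails, freeze plugs of young mycelium in 10 to 15% glycerol. Strains that have lost production are best recovered from an earlier stock or remade.

Keep duplicate masters in another building, or spores on dry silica gel at 4 °C, so one freezer failure cannot take the collection.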